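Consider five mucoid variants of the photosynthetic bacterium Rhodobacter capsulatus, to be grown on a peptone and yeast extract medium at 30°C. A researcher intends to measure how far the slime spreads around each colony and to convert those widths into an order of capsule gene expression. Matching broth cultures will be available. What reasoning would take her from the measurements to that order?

Slime width is several steps removed from transcription. Transcripts yield enzymes, enzymes make polymer, and polymer stays attached or is released. Width therefore ranks expression only if those steps preserve the order. The order fails in E. coli K-12 mutants selected for poor pelleting and grown in LB with glycerol at 30°C, where the slimiest expresses least in broth. Rhodobacter might or might not behave likewise. So check pelleting, keeping any cloudy liquid, and measure a capsule transcript by quantitative reverse-transcription PCR under matching conditions. Use widths as a rough guide if the orders agree, and otherwise rank by transcripts.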